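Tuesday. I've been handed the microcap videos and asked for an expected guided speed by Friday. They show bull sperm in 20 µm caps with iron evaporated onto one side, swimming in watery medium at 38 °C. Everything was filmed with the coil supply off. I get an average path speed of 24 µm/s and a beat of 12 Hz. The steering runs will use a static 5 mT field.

I could just report 24, since the cap stays the same, but that assumes the tail ignores how the head is held. The field restrains yaw, which probably changes the waveform and makes each beat more productive. I'll multiply by 1.6 and quote about 38 µm/s, still at 12 Hz. That means 3.2 µm per beat instead of 2.0. The factor is not well established, so before Friday I'll follow single swimmers through off, on and off again, comparing speed and frequency, and make sure empty caps aren't being pulled along.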